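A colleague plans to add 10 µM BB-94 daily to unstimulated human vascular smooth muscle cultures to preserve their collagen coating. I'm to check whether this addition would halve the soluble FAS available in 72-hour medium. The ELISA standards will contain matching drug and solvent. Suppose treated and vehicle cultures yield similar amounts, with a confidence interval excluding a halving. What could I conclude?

Assay interference comes to mind first, but the matched standards allow for it. I would also be interpreting an inhibitor's lack of effect, which is risky when it is taken to mean that the target does nothing. These very cells shed FAS largely unhindered by BB-94, for unknown reasons, even though ADAM17 contributes substantially. Judging that enzyme's role takes stable knockdown.

My question, however, concerns what this drug regimen does to the yield. ADAM17-dependent shedding may well continue under treatment, but the FAS is there to collect whichever enzyme releases it. Drug against vehicle is exactly the right comparison. I'll run it as planned and, given that result, report that daily BB-94 doesn't halve the yield.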